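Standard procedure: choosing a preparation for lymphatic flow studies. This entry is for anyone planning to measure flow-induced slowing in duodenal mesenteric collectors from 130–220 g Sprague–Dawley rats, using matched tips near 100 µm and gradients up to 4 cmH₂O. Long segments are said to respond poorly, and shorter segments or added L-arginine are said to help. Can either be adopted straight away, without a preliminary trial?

1. Adopt unsupplemented two-valve segments directly. Under these conditions most slow with flow, whereas about nine in ten with three or four valves do not. Expect frequency to fall by roughly half at 4 cmH₂O, with variation between vessels.
2. Record at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each, then repeat after 20–30 minutes in 100 µM bath L-NAME. This abolishes the response and tests nitric oxide dependence within one vessel.
3. Do not adopt arginine untested. Where length is essential, first run a few long segments without it, because some setups give responses unaided. Omit it if they slow.
4. Otherwise, put 1 mM L-arginine in the tubing, pipettes and lumen, which makes most long segments respond. Report the responses as pharmacologically enhanced. Arginine competes with L-NAME, so continued slowing does not exclude nitric oxide.
5. Check first with mice, other vessel beds, wider pipettes or larger gradients, since this guidance covers only the stated conditions. Within them, unless you already have a working preparation, start with two valves and no supplement.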